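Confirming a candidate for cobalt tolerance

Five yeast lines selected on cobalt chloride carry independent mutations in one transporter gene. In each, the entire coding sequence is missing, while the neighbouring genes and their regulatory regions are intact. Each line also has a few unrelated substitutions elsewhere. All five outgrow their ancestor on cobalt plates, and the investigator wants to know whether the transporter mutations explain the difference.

Delete the gene in the ancestor. A deletion can misrepresent evolved start losses, stops or frameshifts, even giving the opposite phenotype, since these leave sequence that might yield a working product. Such alleles need exact rebuilding. Here no coding sequence remains, so an ordinary knockout reproduces what selection produced.

Spot tenfold dilutions of the knockout, a marker-matched ancestor and the evolved lines on the selecting cobalt medium and on unstressed medium. If the knockout matches the evolved lines, loss of the transporter is sufficient to explain their tolerance.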